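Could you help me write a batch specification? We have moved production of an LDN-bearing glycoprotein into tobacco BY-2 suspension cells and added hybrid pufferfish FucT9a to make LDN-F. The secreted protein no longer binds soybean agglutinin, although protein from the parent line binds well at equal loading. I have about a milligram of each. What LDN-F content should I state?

State no figure until you have spectra. Antennae without GalNAc escape the lectin just as LDN-F does. In Nicotiana benthamiana, your enzyme yields only modest LDN-F and a sizable amount of fucosylated terminal GlcNAc. The evidence covers one carrier in that host, so BY-2 needs its own measurement.

1. Blot both preparations with anti-LDN-F. Faint staining of the new batch suggests side products.
2. Release glycans with PNGase A and attach anthranilic acid.
3. Acquire negative-mode spectra before and after a joint β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. Confirm that the parent sample loses its antennae.
4. Distinguish the resistant products, which is the essential step. On cores with xylose and fucose, m/z 1860 is single LDN-F, while 1657 lacks GalNAc and is fucosylated GlcNAc. Accept 1714 as LDN-F without core fucose only if it survives.
5. Divide each product's intensity by the summed glycan intensity after digestion, and specify these approximate shares separately.

If LDN-F is low, try schistosome FucTD or FucTE, which give mostly LDN-F in leaves, and measure again.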